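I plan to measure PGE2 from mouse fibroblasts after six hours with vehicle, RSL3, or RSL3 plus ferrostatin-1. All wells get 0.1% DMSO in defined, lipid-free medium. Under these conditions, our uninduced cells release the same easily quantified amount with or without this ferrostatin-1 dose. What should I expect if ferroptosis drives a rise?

Most people would ask about solvent effects, but your DMSO is matched. The subtler issue is assigning a cause by subtraction, which misleads when the blocker also alters another input to the measurement. In neurons, blocking one calcium channel can reshape the voltage spike and so change entry through the others.

With ferrostatin-1, that other input can be basal prostaglandin release. Lowering it can drag co-treated wells down to untreated levels even while induction persists. But this requires the drug to reduce output from healthy cells, and at your dose it doesn't. Your vehicle and inhibitor-only baselines are equivalent. Nor does your medium supply oxylipins for dying cells to leave unconsumed.

Run the three groups. Expect PGE2 to rise with RSL3 and stay near vehicle with co-treatment, and read that in the ordinary way, as support for ferroptosis dependence.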